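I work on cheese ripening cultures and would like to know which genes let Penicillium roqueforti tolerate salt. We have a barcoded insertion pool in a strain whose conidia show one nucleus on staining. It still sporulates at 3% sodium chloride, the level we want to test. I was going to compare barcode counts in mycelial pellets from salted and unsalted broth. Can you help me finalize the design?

Replace the broths with salted and unsalted agar, and sample the spores produced there. Scores from pellets can be nearly unrelated between flasks, perhaps because germlings with a chance head start take over and their hyphae never remix.

Raise fresh conidia on supplemented rich agar and keep some as your baseline. Plate the remainder in triplicate on the two media. Once new conidia mature, collect and mix them within each replicate, then sequence their barcodes.

For every barcode, take log2 of its share after salt exposure divided by its baseline share, and average by gene. Repeat with the unsalted harvest as the denominator. Accept genes scoring below −1.5, with a score-to-standard-error ratio below −3, in both comparisons. Mutants that sporulate poorly everywhere will fall on both media and fail the second test.

The benefit is not established for Penicillium, so confirm in a pilot that replicates correlate and any known salt-sensitive mutants decline. Verify hits individually, and avoid salt levels that block sporulation, where this assay cannot work.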